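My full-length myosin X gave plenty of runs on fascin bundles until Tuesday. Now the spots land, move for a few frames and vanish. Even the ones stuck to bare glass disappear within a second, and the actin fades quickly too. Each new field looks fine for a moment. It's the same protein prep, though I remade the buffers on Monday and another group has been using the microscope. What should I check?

This looks like rapid photobleaching, since stuck motors and actin both fade and each fresh field starts well. Either the oxygen scavenger has stopped working or the illumination has gone up.

- Suspect Monday's buffers first. Check that the glucose went in and that the pH is right, then make fresh imaging buffer, ideally with new enzyme aliquots. A typical mix has 3 mg/mL glucose, 0.1 mg/mL glucose oxidase, 0.02 mg/mL catalase and 10 mM fresh DTT. Add the enzymes just before imaging, because the mix acidifies in air.
- The other group may have changed the laser power, removed a neutral density filter, narrowed the beam or moved the TIRF angle. Compare settings with an old movie's metadata, and inspect the manual controls too.

The quickest clue is the brightness of single spots in the first frame, at matched camera settings. Brighter spots than last week suggest more light, while similar brightness with a shorter life suggests the buffer. Confirm with one chamber using a colleague's working imaging buffer.

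If neither fixes it, measure power at the objective and lower it until stuck spots last several times longer than a typical run. Record that value for future sessions, and leave run lengths collected since Tuesday out of your analysis.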